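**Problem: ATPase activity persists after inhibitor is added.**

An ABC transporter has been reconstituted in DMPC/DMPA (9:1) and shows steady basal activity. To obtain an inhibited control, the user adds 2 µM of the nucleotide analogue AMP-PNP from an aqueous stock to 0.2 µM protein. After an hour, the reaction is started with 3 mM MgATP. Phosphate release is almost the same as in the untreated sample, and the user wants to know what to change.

Blaming the liposomes would cost a fresh reconstitution and leave the fault in place. DMPC/DMPA can conceal inhibition at a tenfold excess when a hydrophobic compound has to pass through the bilayer to reach its pocket, and that situation calls for a parallel titration in native-like lipids. AMP-PNP, however, is charged and water-soluble. It binds the exposed nucleotide-binding domains directly from the buffer, just as ATP does, so membrane penetration plays no part.

The ordinary explanation is competition. ATP outnumbers the analogue 1,500 to one, and a tenfold excess over protein means little under those conditions.

Keep the present liposomes and proceed as for any competitive inhibitor.

1. Prepare fresh AMP-PNP and titrate it into the millimolar range.

2. Supply enough magnesium for both nucleotides.

3. If inhibition remains weak, lower ATP toward its Km while keeping phosphate release linear with time.

4. Subtract a protein-free blank at each dose and compare with an untreated sample at the same ATP concentration.

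Use the lowest concentration that gives adequate suppression as the inhibited control.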